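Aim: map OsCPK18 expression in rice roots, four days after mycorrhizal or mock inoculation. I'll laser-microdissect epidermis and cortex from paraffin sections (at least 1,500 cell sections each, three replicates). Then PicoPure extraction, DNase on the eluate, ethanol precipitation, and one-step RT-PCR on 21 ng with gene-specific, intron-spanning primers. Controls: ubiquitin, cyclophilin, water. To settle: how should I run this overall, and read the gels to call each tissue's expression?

RT-PCR copies spliced mRNA, so intron-spanning primers give a product of predictable size. Could genomic DNA from the captured nuclei imitate it? It would have to survive DNase and yield the same size, but the intron makes any genomic product longer or prevents amplification. A band of the spliced size can therefore be read as transcript.

Process mock and inoculated roots in parallel under RNase-free conditions, keeping the three replicates separate. Precipitate with carrier, use 21 ng per reaction and hold the cycle number constant, at roughly 35 to 40. Run products on 2% agarose beside a ladder.

Accept a sample when ubiquitin and cyclophilin both amplify and water is blank. Call a tissue positive when the expected OsCPK18 band recurs across replicates. If it is missing with good controls, record "not detected", and if it appears inconsistently, record low or variable expression. Repeat samples whose reference genes fail. Report calls for each tissue and treatment, treating brightness differences as suggestive only, since endpoint PCR plateaus.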